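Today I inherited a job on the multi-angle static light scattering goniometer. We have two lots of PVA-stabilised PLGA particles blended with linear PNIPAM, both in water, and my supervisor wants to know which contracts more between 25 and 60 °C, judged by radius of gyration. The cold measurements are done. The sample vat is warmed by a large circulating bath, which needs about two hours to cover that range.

If I leave the cells in while the bath warms, they'll cross the transition at around 0.3 °C/min. Nothing crosslinks these chains, so that crawl could leave both lots large and conceal much of their contraction. Sitting at 60 °C afterwards won't fix it. This behaviour belongs to the sample, whichever optics I use.

I need a jump. I'll preheat the vat to 60 °C and transfer each cell from 25 °C. A thermocouple in a matching water-filled cell will show whether I reach at least 10 °C/min through 32–35 °C. About 30 seconds after reaching temperature, I'll collect five stable readings. Both lots get identical cells and concentrations, and three cycles with cold recovery checked.

I'll report 100 × (1 − hot radius/cold radius), labelled as radius of gyration, with the measured rate, medium and time since heating. Saline would need prompt readings because aggregates can keep growing for hours.

The transition temperature gets its own stepped run. Evidence on how steeply size varies with rate is narrow and concerns hydrodynamic diameters, so I'll compare slow and fast endpoints for these lots myself.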